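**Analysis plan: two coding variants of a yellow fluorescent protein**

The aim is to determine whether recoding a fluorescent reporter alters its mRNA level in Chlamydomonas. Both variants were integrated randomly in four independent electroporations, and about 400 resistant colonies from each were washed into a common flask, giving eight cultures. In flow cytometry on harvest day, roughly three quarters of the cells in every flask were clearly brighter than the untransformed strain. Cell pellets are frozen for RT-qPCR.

The eight pellets will be analysed as collected. Bulk cultures become doubtful when only a small minority of cells express, since background can then flatten a real transcript difference. In that event, one would screen equally many clones per variant and extract from the top few. Cytometry shows an expressing majority in all our flasks, so bulk RNA suits the question.

After extraction and DNase treatment, we will subtract each sample's reference Cq from its reporter Cq to obtain ΔCq. Reporter primers will target a transcribed region shared by both variants. Within each electroporation, the recoded variant's ΔCq minus the original's gives ΔΔCq. We will average the four values and present 2^(−ΔΔCq), with its confidence interval, as a population fold change. The percentage of fluorescent cells will appear alongside it.

Because evidence on when bulk measurements fail is limited and inconsistent across labs, we will also confirm clear separation from untransformed and no-reverse-transcriptase controls, and plot transcript level against mean fluorescence for each flask.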